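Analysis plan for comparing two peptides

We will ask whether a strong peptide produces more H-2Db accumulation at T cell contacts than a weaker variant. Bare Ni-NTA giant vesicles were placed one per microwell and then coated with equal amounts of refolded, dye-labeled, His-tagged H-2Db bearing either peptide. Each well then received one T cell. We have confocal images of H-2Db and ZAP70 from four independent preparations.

Bright patches form when diffusing proteins become trapped against an opposing surface. Where two coated vesicles touch, class I MHC can do this through self-binding and mimic receptor engagement. Here each vesicle was alone before it was coated, so no such junction could form, and the standard measurement is appropriate.

We will divide background-subtracted H-2Db intensity at the cell contact by that on the same vesicle's free membrane. We will then compare preparation means between peptides, reading greater enrichment together with greater ZAP70 recruitment as stronger recognition.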